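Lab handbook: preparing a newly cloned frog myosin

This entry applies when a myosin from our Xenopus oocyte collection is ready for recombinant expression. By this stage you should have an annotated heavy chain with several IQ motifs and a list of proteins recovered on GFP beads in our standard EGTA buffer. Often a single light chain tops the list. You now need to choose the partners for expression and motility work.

The usual approach gives every motif to the top hit, but washed beads favor slow dissociation. They can lose all detectable calmodulin even when it is the functional motor's main partner in EGTA.

1. Compare pulldowns in 1 mM EGTA and 1 mm-free-standing controls lacking the IQ motifs, then do the same in 1 mM calcium, because calmodulin may appear only there.
2. Coexpress the hit with calmodulin regardless, and purify with free calmodulin to replace losses.
3. Never skip titrating both chains into gliding assays, singly and jointly, since rescue points to empty sites. Cover 0–10 µM calmodulin and fit v = v0 + (vmax − v0)C/(EC50 + C), where v0 is baseline speed and C is added concentration.
4. If calmodulin helps and surplus hit hinders, provide the hit only through coexpression, because it probably competes. Keep calmodulin saturating and leave out calcium, which can slow motors. Omit supplements if a fully occupied motor ignores them.
5. Confirm tight sites, chain ratio, complex mass, and IQ-dependent cellular recruitment, because nonnative assemblies can also run fast.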